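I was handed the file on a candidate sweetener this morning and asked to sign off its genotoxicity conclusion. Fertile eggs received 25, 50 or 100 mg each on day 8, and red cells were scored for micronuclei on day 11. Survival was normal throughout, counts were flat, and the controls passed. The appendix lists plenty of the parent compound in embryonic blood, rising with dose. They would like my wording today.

Could the dose have been held too low? That happens when a compound is strongly toxic under roughly 1 mg/egg, and I would then want new range-finding and a single day-9 dose before trusting flat counts. These eggs took the full 100 mg ceiling and survived normally, so toxicity restricted nothing. With neither deaths nor micronuclei, I do need analytical evidence of exposure, and the blood measurements provide it. The standard schedule has done its job. I will sign this off as a valid negative in this assay.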